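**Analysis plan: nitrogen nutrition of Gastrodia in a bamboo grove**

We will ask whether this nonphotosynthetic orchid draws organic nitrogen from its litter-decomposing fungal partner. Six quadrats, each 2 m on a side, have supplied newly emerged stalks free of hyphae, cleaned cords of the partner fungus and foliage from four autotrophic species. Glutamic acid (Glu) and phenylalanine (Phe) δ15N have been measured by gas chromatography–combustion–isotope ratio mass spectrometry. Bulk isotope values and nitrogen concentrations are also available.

**Primary outcomes.** Each amino acid will be analysed on its own, with quadrats as replicates. We will compute ε = orchid δ15N − mean autotroph δ15N, and Δ = orchid δ15N − fungal δ15N.

**Decision rule.** We will report support when εGlu and εPhe are both clearly positive against reference scatter and ΔPhe exceeds ΔGlu. Saprotrophic partnerships suggest ε values around 10‰, but this is no cutoff. Values near zero will provide no support, although inorganic uptake could dilute a signal.

**Rationale.** Orchid Phe is not expected to match its source. It may be around 10–20‰ higher, with little change in Glu. Because the fungus has already enriched Glu, the gap between them returns to an autotrophic size. We will therefore not classify the orchid by trophic position.

**Checks and scope.** These expectations come from sparse data, so we will rely on our own fungal measurements. The cords should give about 2–3 for (Glu − Phe + 8.4)/7.6 + 1, and the bulk data will provide a cross-check. We will acknowledge comparing stalks with foliage, and will claim neither proven transfer, carbon gain nor percentage dependence.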